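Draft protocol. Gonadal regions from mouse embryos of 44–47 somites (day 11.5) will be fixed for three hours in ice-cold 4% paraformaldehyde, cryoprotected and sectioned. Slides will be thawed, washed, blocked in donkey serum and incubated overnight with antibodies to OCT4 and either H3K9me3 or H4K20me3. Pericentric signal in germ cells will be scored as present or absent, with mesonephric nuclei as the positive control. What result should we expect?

Comments. The positive control is a different cell type from the one being scored. Such a control tests the staining solutions, but cannot show that the target stays detectable in the cells of interest. If preparation affects the two differently, a technical failure looks like selective biology.

As drafted, you may well see normal mesonephric foci beside nearly empty germ cells, and score both marks as absent. That would be wrong. At this stage H3K9me3 is retained with some reduction, and H4K20me3 is clearly reduced but present. The false loss is tentatively attributed to altered epitope availability. Although it looks like overfixation, additional fixation preserves the signal, so please amend the protocol as follows.

1. After washing away the embedding medium, post-fix the slides for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde, and rinse in PBS.
2. Give a companion slide only ten minutes at room temperature, to reveal how much the result depends on fixation.
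3. Block and stain without heat retrieval, which cryosections do not need.
4. Measure intensities at identical imaging settings instead of scoring presence alone.
5. Confirm each difference in drying-down nuclear spreads from fresh gonadal regions, and record a loss only where both preparations agree.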